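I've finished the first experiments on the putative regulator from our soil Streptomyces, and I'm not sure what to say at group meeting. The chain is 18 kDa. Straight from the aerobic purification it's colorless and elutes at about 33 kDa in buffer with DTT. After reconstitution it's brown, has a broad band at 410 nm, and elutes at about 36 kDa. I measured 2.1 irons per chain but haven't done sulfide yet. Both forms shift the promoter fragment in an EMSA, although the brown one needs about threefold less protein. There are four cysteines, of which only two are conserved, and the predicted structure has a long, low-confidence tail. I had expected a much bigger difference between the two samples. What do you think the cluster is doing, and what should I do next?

My working model is one [4Fe-4S] cluster bridging a dimer, with two conserved cysteines from each chain. That fits the iron and the 410 nm band, but so would half-occupied [4Fe-4S] sites on each chain, and one [2Fe-2S] per chain remains possible. The cluster could tune a preformed dimer's DNA affinity or create the dimer itself. Your samples may look alike because a colorless metal such as zinc bridges the same cysteines, even in DTT.

At group meeting, I'd say that it binds a probable Fe-S cluster with modestly tighter DNA binding, and that the apo size is still unassigned. A sensing role is still a hypothesis.

I'd do these next, in order:

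- Strip the colorless protein overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, then desalt. Compare zinc content, SEC and DNA binding with untreated protein at matched concentrations. If it becomes monomeric, reconstitute it and look for a brown dimer.
- Measure sulfide and iron on the same gel-filtered sample, then get reduced EPR or anaerobic native MS. The latter can give both cluster and subunit stoichiometry.
- Check each form by SEC-MALS, because a disordered tail could make an 18 kDa monomer elute at 33 kDa.
- Repeat the EMSA as an anaerobic titration with competitor DNA, an unrelated fragment and no EDTA. Cluster loss in the gel or incomplete loading could be hiding a larger effect. Fluorescence anisotropy in a sealed cuvette avoids the gel.
- Mutate the conserved and nonconserved cysteines separately, checking folding by CD. A dimer that survives mutation and verified metal removal probably has a real protein interface, as many regulators do.

If the difference remains threefold, expose the loaded form to oxygen, peroxide or NO and test the mutants with a promoter reporter. The cluster could control transcription without greatly changing DNA binding.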